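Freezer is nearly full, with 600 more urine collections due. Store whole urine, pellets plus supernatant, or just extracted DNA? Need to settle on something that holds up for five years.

I'd store a pellet plus a limited volume of supernatant at minus 80 °C, assuming this is mainly for DNA work. Both should hold up for five years and keep cellular and cell-free DNA separate. Whole urine takes the most room, and thawing lyses cells and leaves precipitates.

Add EDTA to about 10 to 40 mM at collection, keep the urine cool, and process within four hours if possible. Spin 30 to 50 mL at about 2,000 g for 10 minutes, wash the pellet in PBS, and freeze it nearly dry. Respin the supernatant and keep two aliquots of about 4 mL. For 600 collections, that means roughly eight standard boxes of pellets and fifteen taller boxes of supernatant.

If that won't fit, or cell-free DNA is the main target, extract 10 to 30 mL of supernatant in batches with a kit that retains short fragments. Store two aliquots in low-EDTA TE in low-binding screw-cap tubes. DNA alone is the most compact option and also keeps at minus 20 °C in a manual-defrost freezer, but it locks in the extraction method and rules out protein or metabolite work. If those are likely, reserve 1 mL before adding EDTA.

Before committing, check yield and amplification on ten samples after a freeze and thaw, and split duplicates between freezers if possible.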